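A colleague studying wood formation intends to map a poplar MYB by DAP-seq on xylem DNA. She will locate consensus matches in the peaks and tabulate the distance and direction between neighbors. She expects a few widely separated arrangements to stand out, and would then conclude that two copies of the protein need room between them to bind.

Most people would start by tallying consensus pairs, and that suits wide gaps. But Arabidopsis AtMYB2 binds tight, outward-facing sites in vitro with one half quite unlike the monomer motif, and tallies miss them. Most related MYBs lack those particular sites, though some have altered halves, so the poplar protein needs checking.

She should learn whole-dimer matrices by SELEX, leaving both halves unconstrained, and test their enrichment in peaks. Changing any altered half's key bases should cut matches severalfold. Until then, she should report unenriched 0–1 bp gaps as unresolved and withhold her conclusion.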